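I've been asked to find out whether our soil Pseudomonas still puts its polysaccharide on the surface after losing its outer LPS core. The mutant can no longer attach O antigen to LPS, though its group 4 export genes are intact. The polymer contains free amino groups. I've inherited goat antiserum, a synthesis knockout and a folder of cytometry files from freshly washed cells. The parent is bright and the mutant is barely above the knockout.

Writing "no surface polymer" from these files could mean reporting the absence of something we poured off with the supernatant. The parent doesn't reassure me, since its LPS-linked chains would stain whatever happened to its capsule. Any surface polymer on the mutant is likely to be loosely held.

So I need to fix before I wash. My instinct is to keep aldehyde away from an antigen with amines, but polyclonal binding can tolerate it, and those amines are probably how formaldehyde ties the coat down. A fix at the end would miss whatever had already gone.

I'll start overnight cultures back at OD600 0.05 and harvest at 0.5 with one gentle spin. I'll resuspend directly to 2 × 10^7 cells/mL in 0.5% formalin in PBS, with no Tris, glycine or BSA to soak it up, and leave the tubes mixing at room temperature until morning.

Then I'll wash out the formalin and apply antiserum for an hour at 4°C, trying 1:500 through 1:10,000 to see which best separates mutant from knockout. Next come a wash in PBS with 1% BSA, an hour on ice with fluorescent anti-goat antibody, another wash, and 20 minutes on ice in 4% formalin in PBS. My cytometer readout will be the stained mean less the secondary-only mean.

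This is only established for one polymer, and the mechanism is inferred. I'll therefore divide several independent cultures between live and fixed staining, with the knockout and an unrelated serum in each arm. I'll keep fixation if the signal rises and settles with clean controls, and cut the time if it falls. I can also dot-blot the washes for shed material.

Finally, my question is about location, and polymer also sits in the periplasm. Before claiming export, I'll confirm that an antibody to a periplasmic protein cannot label my fixed cells.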